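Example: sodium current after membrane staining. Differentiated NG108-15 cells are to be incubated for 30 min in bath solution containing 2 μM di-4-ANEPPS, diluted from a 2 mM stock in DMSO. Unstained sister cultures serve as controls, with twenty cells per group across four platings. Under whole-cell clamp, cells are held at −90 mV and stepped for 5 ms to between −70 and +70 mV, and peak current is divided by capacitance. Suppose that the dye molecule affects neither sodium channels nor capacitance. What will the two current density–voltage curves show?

The stained cells also receive DMSO, which the controls do not. Diluting 2 mM stock to 2 μM is a thousandfold dilution, so the bath contains 0.1% DMSO, or about 14 mM. For this to separate the curves, it would have to change sodium current by an amount visible above the considerable variation among differentiated NG108-15 cells. Appreciable solvent effects on these currents generally require concentrations nearer the percent range. Thirty minutes at 0.1% is a routine, mild exposure, and any effect should be far smaller than twenty cells per group could resolve.

The two curves will therefore overlap within sampling error. Both will show little current at −70 mV, inward current appearing at roughly −50 to −40 mV, and a maximum at roughly −20 to 0 mV. The current will then shrink towards the sodium reversal potential, around +50 to +70 mV depending on the solutions. Since capacitance is also unchanged, stained and unstained cells will have essentially the same peak current density.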